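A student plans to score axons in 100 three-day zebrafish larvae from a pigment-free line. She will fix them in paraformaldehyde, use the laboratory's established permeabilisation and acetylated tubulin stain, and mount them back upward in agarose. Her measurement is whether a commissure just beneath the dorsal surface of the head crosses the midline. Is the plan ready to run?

Model answer: A large batch is being committed to one preservative, which matters if each specimen must later be taken apart. Cross-linked tissue is probably harder to digest, and dissecting a hundred larvae takes over eight hours. When brains must come out in such numbers, 2% trichloroacetic acid followed by brief collagenase digestion lets them be swirled free intact, at some cost to bright-field detail and certain antigens.

The reason for removing a brain, however, is that the eyes, jaw and gills hide its sides and underside. None of these lies between the objective and a dorsal commissure. Nothing needs removing, so there is no dissection to save. The plan is ready, and she should fix in paraformaldehyde, stain the larvae whole and image from above.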